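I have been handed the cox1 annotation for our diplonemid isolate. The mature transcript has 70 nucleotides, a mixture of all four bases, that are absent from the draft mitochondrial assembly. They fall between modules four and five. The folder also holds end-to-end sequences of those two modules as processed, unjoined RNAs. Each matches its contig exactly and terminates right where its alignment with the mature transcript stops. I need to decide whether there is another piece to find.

I would doubt an extra piece if the neighbours' boundaries rested on alignment alone, since crowded A-to-I and C-to-U edits can make a module seem to end early. But these ends were sequenced directly, and both RNAs match the DNA to their last base. Neither has a hidden edited end that could supply 70 nucleotides. Looking for a separate module is therefore right. I will search the raw DNA reads for a chromosome that the draft missed, and list the stretch as unassigned until I find its source.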